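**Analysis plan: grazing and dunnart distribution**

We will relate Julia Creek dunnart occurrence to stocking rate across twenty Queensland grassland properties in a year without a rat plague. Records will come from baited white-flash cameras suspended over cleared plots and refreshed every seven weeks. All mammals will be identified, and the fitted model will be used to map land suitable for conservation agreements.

Coding every camera blank as absence would risk mapping occupied land as unsuitable. Despite plentiful bycatch, this arrangement can confirm the dunnart roughly one-tenth as frequently per night as freshly baited box traps, and our properties may share that shortfall.

Because agreement between labs is poor, we will first measure each device's dunnart detections per working night, p, on occupied ground. Each blank property will receive P = 1 − (1 − p)^n for its n device-nights. Those with low P will be coded as unresolved and resurveyed with the better device before we fit grazing effects.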